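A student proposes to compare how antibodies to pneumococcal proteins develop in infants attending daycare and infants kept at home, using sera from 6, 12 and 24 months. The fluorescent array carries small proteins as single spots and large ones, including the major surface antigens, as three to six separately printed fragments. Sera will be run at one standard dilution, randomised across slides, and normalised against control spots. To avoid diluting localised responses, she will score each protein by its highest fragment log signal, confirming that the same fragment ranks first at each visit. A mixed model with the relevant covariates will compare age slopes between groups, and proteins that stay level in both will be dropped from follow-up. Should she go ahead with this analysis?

What matters most is whether a protein could look level while its antibodies are changing, because that mistake removes it for good. Taking the highest of six noisy values inflates a score by a little over one standard deviation, but a steady offset barely affects slopes. Switching between fragments could distort a trajectory, though her ranking check covers that. Maternal IgG, with a half-life near a month, should be down to a few percent by six months, so it is unlikely to cancel a substantial later rise.

The measurement range is harder to dismiss. Antibody concentrations can differ a thousandfold or more between targets, while a spot often responds proportionally over only about a hundredfold. A single dilution that detects weak responses may saturate strong ones, and her rule selects the fragment nearest that ceiling. If a spot is already 80 percent occupied at six months, a tenfold antibody increase takes it to about 98 percent, only 0.3 on a log2 scale. A neighbouring fragment starting at 5 percent would reach about 34 percent, nearly a sevenfold rise, and be ignored.

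The saturated fragment would rank first at every visit, so her check would pass perfectly. Randomisation, normalisation and covariates cannot recover the lost signal. Even without saturation, a bright fragment with steady cross-reactive binding could conceal rising responses to the others. I cannot tell whether either happens in these sera, but the major surface antigens are among the fragmented proteins, so she risks discarding the very targets most likely to reflect daycare exposure.

I am fairly sure she should change the analysis before going ahead. She should first run a few early and late sera from both groups through serial dilutions, to see whether the brightest spots fall proportionally, and add a higher dilution for the study if they do not. She should then fit her mixed model to the individual fragments, allowing for the extra comparisons, and drop a protein only when all its fragments stay level within the responsive range.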